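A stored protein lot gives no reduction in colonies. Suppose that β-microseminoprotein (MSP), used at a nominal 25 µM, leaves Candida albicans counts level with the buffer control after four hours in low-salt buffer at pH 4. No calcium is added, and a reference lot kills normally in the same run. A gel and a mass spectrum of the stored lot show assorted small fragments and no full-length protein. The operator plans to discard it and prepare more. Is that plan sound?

Most people would start by replacing the lot, and here they would be right.

There is reason to hold off when an apparently inactive lot is intact, or its condition is unknown. Purified MSP can fail to kill C. albicans even in acidic buffer with no calcium added, then kill once EDTA is supplied. Such a lot deserves a retest with 25 µM each of protein and EDTA, read against EDTA alone, before anyone throws it away.

In this case, the gel and the spectrum agree that the protein has been extensively cleaved. EDTA binds metal ions and cannot rejoin a broken chain, so no outcome of that retest would make this a usable stock of full-length MSP. Normal killing by the reference lot also shows that the cells, buffer and plating are working.

Record the cleavage as the reason for rejection and discard the lot. Confirm that its replacement is intact, and accept the new material on the ordinary comparison with buffer if it kills at the expected potency.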